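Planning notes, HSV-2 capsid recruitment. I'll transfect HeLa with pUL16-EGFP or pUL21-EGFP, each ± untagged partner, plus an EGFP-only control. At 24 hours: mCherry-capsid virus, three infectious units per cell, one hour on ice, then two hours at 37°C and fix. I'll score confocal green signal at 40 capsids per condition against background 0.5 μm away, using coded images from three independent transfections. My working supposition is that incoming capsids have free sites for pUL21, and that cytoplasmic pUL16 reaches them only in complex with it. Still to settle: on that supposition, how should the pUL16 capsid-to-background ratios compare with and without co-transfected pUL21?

If I follow a virion, it binds during the hour on ice, enters on warming and releases its capsid into cytoplasm already stocked with the transfected proteins. Chilled microtubules regrow within minutes, so by two hours many capsids should be travelling or docked at the nucleus, with ample time to recruit. Some particles will remain on the surface or in endosomes, diluting both conditions similarly.

Is my condition without pUL21 really without it? Virions bring some in, and infection eventually makes more. But a few particles supply little compared with transfection, and two hours is too early for much new synthesis. Residual capsid-bound pUL21 might recruit a little pUL16, but it cannot fill the free sites I am supposing.

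Could EGFP prevent binding? It would have to block an interface almost completely, and I have no particular reason to expect that. Enrichment of pUL21-EGFP would show that this fusion binds, although a negative pUL16 result would still need its own tag check.

Diffuse green signal could also reduce contrast. Roughly, a micromolar pool puts a hundred molecules in a confocal volume, so tens to hundreds per capsid should be visible in moderate expressers, though perhaps not in the brightest cells.

On my supposition, the pUL16-EGFP ratio should be higher with co-transfected pUL21, rising above one. Without it, the ratio should stay near one, like the EGFP control. I expect pUL21-EGFP to be enriched with or without added pUL16.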